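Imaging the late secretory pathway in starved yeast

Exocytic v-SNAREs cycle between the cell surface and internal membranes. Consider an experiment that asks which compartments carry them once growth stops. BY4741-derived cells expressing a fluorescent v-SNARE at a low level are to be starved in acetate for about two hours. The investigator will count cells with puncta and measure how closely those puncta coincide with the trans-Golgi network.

The choice of v-SNARE matters most. GFP-Snc1 is the customary reporter, but at low expression it soon becomes diffuse in nearly every acetate-starved cell. Used alone, it gives the false impression that almost no compartments carry a v-SNARE. Matched GFP-Snc2 stays bright on a few enlarged puncta.

The cause has not been established. Sorting, abundance, degradation and sensitivity to the tag are all possibilities, so diffuse fluorescence does not mean that native Snc1 is absent or inactive. The Snc1 fusion is faint and largely diffuse even during growth, and tandem GFP does not improve it.

1. Fuse one GFP to the N-terminus of Snc2 at its own locus, under the SED5 promoter.
2. Choose an integral trans-Golgi marker, either N-terminally tagged Tlg2 or C-terminally tagged Drs2. Both work, although they have not been shown to outperform peripheral markers. A peripheral marker such as Sec7 must first be validated in starved cells.
3. Verify that the labels overlap during starvation. Begin with GFP-Snc2 and Drs2-3xmCherry. GFP-Tlg2 with mCherry-Snc2 is usable, but that red fusion is dim.
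4. Image growing cells, which should show about five trans-Golgi puncta each, with Snc2 chiefly on internal structures and at the necks of large buds.
5. Transfer to 2% potassium acetate, and image within the first 45 minutes and the last 30. Expect about two enlarged Drs2 foci per cell, decreasing over time, and none in around a tenth of cells.
6. Determine the fraction of cells with foci in each channel, and then measure overlap. The correlation of Tlg2 with Snc2 or Drs2 should rise from weak to strong on starvation.

With another strain, promoter or stress, count cells with foci in matched Snc1 and Snc2 strains under identical settings, before and during treatment. Where neither retains foci, immunoblot the fusions before inferring compartment loss.

For the experiment described here, use GFP-Snc2 with Drs2-3xmCherry, and state the findings as applying to Snc2.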